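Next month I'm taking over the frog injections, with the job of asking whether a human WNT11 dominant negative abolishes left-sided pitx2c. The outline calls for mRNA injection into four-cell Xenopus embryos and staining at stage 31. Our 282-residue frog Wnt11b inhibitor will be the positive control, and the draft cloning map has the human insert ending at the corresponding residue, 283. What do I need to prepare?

I need to redraw that map. Human 283 inhibits only weakly in this very assay, so mostly normal staining could mislead me. Dropping another 12 residues, conserved cysteine included, gives roughly the strength of our frog control. That control must stay at 282, because shortening it costs activity in these embryos.

I'll also prepare full-length mRNA and an injection control, so I can distinguish bilateral pitx2c from excess signaling and missing pitx2c from inhibition. My human insert will end at native residue 271, followed directly by a stop codon.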